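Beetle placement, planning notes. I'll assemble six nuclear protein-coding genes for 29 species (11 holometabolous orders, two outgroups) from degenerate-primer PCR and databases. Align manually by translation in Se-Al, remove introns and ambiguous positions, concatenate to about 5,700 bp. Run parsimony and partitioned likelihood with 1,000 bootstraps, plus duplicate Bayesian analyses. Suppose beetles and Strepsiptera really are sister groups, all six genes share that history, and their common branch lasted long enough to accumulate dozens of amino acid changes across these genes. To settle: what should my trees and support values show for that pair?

Recovery of a clade depends on how much change accumulated on its common branch, and how much later evolution has obscured it. Here all six genes share one history, so concatenation adds their signal together. Dozens of amino acid changes across about 1,900 codons, along with synonymous changes, make a substantial starting signal. Some will have been overwritten, but a net advantage of even ten or so characters can give good bootstrap support when conflict is modest.

One concern is that doubtful positions surviving manual alignment could supply false similarities. To change the tree, these would have to favour one particular rival grouping about as often as the surviving true changes favour this one. Alignment by translation preserves codons, and introns and ambiguous regions are removed. The remaining errors should be few and scattered among taxa, so they are more likely to trim support than to redirect it.

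Saturation is a more substantial concern, especially at third codon positions and along fast-evolving strepsipteran branches. Parsimony does not correct for repeated substitutions and could draw Strepsiptera towards another long or compositionally similar lineage. Likelihood and Bayesian models that separate codon positions and allow rate variation discount much of this noise. Overturning them would require a strong, consistent bias, which nothing stated suggests. An analysis without third positions would show whether those sites explain any disagreement.

The trees should therefore show Coleoptera and Strepsiptera as sister groups. As rough expectations, likelihood bootstrap support should be about 80–100%, and both converged Bayesian runs should give a posterior probability of 0.95 or more, probably near 1. Parsimony will most likely recover the pair too, although with lower support, and a weak or unresolved parsimony result would not undermine the model-based placement.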